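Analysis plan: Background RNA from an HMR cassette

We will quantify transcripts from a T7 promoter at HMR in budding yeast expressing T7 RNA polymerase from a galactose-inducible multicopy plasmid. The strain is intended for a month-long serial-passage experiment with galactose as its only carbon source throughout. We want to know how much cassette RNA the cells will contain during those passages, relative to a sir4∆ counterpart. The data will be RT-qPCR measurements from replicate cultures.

We will grow the cultures continuously in galactose and measure them in that state.

Growth schedule matters greatly for this reporter. Silencing represses it about 200-fold two hours after galactose is added, but only about 2.5-fold under continuous growth. A study of how strongly silencing can block the polymerase would therefore pre-grow in raffinose, induce, and sample early. Our cells, however, will spend the entire experiment in galactose, and the RNA that escapes there is the quantity we need. A two-hour measurement would badly understate it. The cause of the escape is unknown, but our choice holds whatever the cause is.

1. We will propagate SIR+ and sir4∆ strains in galactose with plasmid selection, using the transfer schedule planned for the passage experiment, so that the samples represent it.

2. We will carry both strains without polymerase in parallel, because the derepressed cassette produces some RNA independently of T7 polymerase.

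3. We will harvest all cultures at the same density and set aside cells for an immunoblot, to check that the two strains contain equal polymerase.

4. We will extract total RNA, reverse transcribe it with random primers, and quantify the cassette and ACT1. No protein readout will be used, as T7 transcripts give no detectable functional protein in these cells.

5. We will normalize each cassette value to ACT1. Fold repression will be the sir4∆ value divided by the SIR+ value, and its reciprocal will give the escape as a fraction of the derepressed level.

6. If a SIR+ sample falls below detection, we will report its repression as a lower bound.

We expect substantial escape and will describe it as the level during sustained growth in galactose. The continuous-culture value will be our primary result, and no timed induction is needed.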